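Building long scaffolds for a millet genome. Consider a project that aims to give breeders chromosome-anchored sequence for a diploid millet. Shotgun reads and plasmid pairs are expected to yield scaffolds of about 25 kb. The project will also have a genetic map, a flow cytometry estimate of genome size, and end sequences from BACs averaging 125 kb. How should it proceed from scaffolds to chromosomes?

Begin with a provisional BAC-only run, because the inserts are five times the scaffold length. In rice assembled with RePS, that ratio can nearly double the span despite dense ends. For another species or scaffolder, this is a risk to test.

Sum the super-scaffold lengths, gaps included, and divide by the flow cytometry estimate. If the span is normal, most sequence is placed and local order is consistent, extra links are probably unnecessary. Correct marker order alone does not establish local accuracy.

Otherwise, return to the plasmid scaffolds and look for a close relative's assembly, which need not be finished. Check that the genomes align collinearly. Join scaffolds that unique anchors place in succession, requiring at least two pieces of evidence each time. Use the relative's order, orientation and rough gap sizes, never its bases, and omit those gaps when estimating genome size. If no relative is suitable, 40 kb fosmid end pairs are the first thing to try.

Once the scaffolds are longer, add the BAC pairs, anchor to the map and repeat the checks.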